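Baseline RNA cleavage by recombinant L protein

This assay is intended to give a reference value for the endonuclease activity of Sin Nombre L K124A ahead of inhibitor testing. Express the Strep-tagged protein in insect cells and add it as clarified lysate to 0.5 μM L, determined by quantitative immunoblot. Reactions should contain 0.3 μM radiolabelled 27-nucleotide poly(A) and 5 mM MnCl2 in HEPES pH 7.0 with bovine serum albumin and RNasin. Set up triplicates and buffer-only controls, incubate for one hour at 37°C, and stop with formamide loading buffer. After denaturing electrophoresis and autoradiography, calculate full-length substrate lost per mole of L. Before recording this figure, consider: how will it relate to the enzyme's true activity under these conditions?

Loss of the full-length band records any cut in the RNA, whichever enzyme makes it. Clarified lysate contains the insect cells' soluble nucleases, including deadenylases and other metal-dependent enzymes that readily attack poly(A) in the presence of manganese. RNasin inhibits the RNase A family and leaves these active. The immunoblot establishes how much L is present, but the Strep tag has not been used to remove anything else, and buffer-only controls omit the host enzymes along with L.

This background is unlikely to be small. Supplying 0.5 μM of a roughly 250 kDa protein means adding about 0.1 mg/mL L, probably with many times that mass of host protein. An hour at 37°C gives the host nucleases ample opportunity to consume 0.3 μM RNA, while K124A weakens the very activity being measured.

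The figure will therefore probably overstate cleavage by L and may mostly reflect the lysate. If all the substrate disappears, it will simply read 0.6 mole per mole of L, a ceiling set by the amounts added. Do not record it as a reference value, since a good L inhibitor could appear inactive against this background.

Purify L by Strep-affinity chromatography followed by a heparin or size-exclusion step, and prepare a catalytically dead endonuclease mutant identically. Run a time course on both, and take as the baseline the early cleavage rate in excess of that seen with the dead mutant.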